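A reagent that cannot reach its target gives the same weak response as one that has little to act on.

Consider a membrane transporter with a cysteine facing the cytoplasm. A chemical that modifies this residue may inhibit binding only partly, suggesting that the modified protein still works. In fact, too little chemical crosses the membrane, and with enough detergent the inhibition becomes complete.

Similarly, Arabidopsis plants that are sterile for lack of jasmonate can stay sterile when sprayed with the hormone's active form. The spray possibly never reaches the anthers within the closed buds. In both cases a generous dose outside guarantees nothing about the dose inside.

**Worked case**

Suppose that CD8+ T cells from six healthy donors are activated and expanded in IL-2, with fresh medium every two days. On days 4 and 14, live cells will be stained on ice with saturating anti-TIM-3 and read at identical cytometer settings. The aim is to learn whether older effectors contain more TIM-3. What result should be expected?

The question concerns the contents of a compartment, but the probe is applied to its exterior. Such measurements run low, most severely in whichever sample conceals the largest share. Here the antibody is the chemical or spray, and the living membrane is the barrier. Saturation ensures only that exposed sites are filled.

Where TIM-3 resides cannot be deduced from analogy, but it is known that late effectors in these cultures hold much of it internally. Expect surface staining to fall even while total protein rises, inviting the wrong answer.

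To measure both, surface-stain two aliquots for 30 minutes on ice. Fix in 2% paraformaldehyde for 15 minutes, try 0.1% Triton for five minutes, and block with serum. Restain one and give the other buffer. Subtract matched backgrounds, calculate each donor's late-to-early ratios separately, and validate the total against whole-cell immunoblots.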